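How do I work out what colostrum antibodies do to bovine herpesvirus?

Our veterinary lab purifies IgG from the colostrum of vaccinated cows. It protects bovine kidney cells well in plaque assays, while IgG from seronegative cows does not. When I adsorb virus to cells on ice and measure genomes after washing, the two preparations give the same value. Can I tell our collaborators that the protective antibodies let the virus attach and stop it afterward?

So far you can tell them only that cold binding was unaffected. Herpesviruses often tether to heparan sulfate before gripping a receptor, and your assay may largely miss the second event. Warm cells might hold only half as much virus despite identical readings on ice.

Incubate virus with each IgG, and with buffer, for two hours at 37°C, then use those mixtures for cold binding, plaques and a warm assay. For the last, allow 20 minutes on cells at 37°C, swap in medium with the corresponding IgG, and collect 100 minutes later. Leave out protease so that your qPCR captures both outside and inside genomes. A lower total with immune IgG suggests that stable attachment is impaired.

Penetration needs its own readout. Image virus with separately tagged capsids and envelopes, and calculate the share of capsids without envelope. A reduced share, with normal binding at both temperatures, would support your interpretation.

This concern comes from limited cytomegalovirus evidence and may not carry over. Harvest some wells early to see whether missing genomes were simply degraded.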